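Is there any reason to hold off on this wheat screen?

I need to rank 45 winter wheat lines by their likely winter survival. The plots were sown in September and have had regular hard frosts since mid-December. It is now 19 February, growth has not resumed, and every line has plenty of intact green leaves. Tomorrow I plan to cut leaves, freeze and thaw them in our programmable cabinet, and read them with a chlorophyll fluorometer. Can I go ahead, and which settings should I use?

Collect the leaves tomorrow, because the sampling date matters most and yours is right.

This assay tends to disappoint when wheat is sampled just after hardening, whether in early winter or from a chamber kept above zero. Such leaves say little about whole-plant survival, possibly because their photosynthetic membranes have yet to experience enough natural freezing. Your plots have had two months of frost and are not growing, so that concern does not apply. Follow the normal procedure.

1. Pick about ten undamaged leaves per line, spread across replicates, and bag them with ice to start freezing.
2. Cool them in darkness from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then warm to 2 °C at the same rate.
3. Dark-adapt them for 30 minutes at room temperature. Under a saturating pulse, record initial fluorescence (Fo), the values at 300 µs (F300) and 2 ms (FJ), and the maximum (Fm).
4. Calculate φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
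5. Rank the lines on trapping (φPo × Fo), electron transport (φPo × (1 − VJ) × Fo) and the two reaction-center densities (φPo × (VJ/Mo) × Fo and φPo × (VJ/Mo) × Fm). Higher values indicate hardier lines.
6. As routine quality control, confirm that all four correlate negatively with dissipation (Fo minus trapping) across line means. Positive or mixed signs would call for later sampling.
7. If that passes, see whether they correlate positively with (Mo/VJ)(1 − VJ), the electron transport per reaction center. A missing relationship warns of field damage but does not disqualify the run.

These checks were worked out in hindsight, so confirm important selections with whole-plant regrowth. Nothing in your description calls for a change of schedule.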